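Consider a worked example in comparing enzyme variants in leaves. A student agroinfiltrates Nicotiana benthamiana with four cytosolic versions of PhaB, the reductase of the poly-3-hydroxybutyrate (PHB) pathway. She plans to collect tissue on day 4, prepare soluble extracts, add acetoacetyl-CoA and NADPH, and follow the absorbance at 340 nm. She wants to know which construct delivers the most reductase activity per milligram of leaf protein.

Harvest on day 4 as planned, while transient expression is near its peak. A longer schedule, with re-infiltration on day 5 and collection on day 13, is needed when the readout is cytosolic PHB, which builds up slowly and may be undetectable early. Here the substrates are supplied in a cuvette, so the signal depends on active enzyme and requires no stored polymer. Delay would risk losing that enzyme. Measure the initial rates of NADPH consumption, divide by the protein added, subtract the corresponding empty-vector value and compare the constructs across replicate plants.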